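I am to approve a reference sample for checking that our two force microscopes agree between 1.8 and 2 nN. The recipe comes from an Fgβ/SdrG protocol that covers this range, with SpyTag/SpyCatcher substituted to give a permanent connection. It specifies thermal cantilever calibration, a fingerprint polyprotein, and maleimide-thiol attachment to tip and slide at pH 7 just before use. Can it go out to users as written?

The force range is borrowed from a procedure that reuses its components, and applied to one that destroys them at first use. If working a component improves it, some of the advertised strength belongs to the old procedure, and I can't assume that it transfers.

Which component could improve here? The maleimide adduct could, because tension promotes hydrolysis of its succinimide ring, and the opened form is stronger. Fgβ/SdrG comes apart and leaves the anchors to be pulled again, so its best forces probably come from anchors already opened. SpyCatcher won't release, and each tether will be broken with little chance for that reaction. Users could find hardly any events in the test window and blame a sound instrument.

So I won't approve it yet. On fresh maleimide anchors I should expect the covalent version to have the lower ceiling, by an amount that I can only measure. My first recommendation is to restore Fgβ/SdrG.

If the permanent connection is essential, I'll compare untreated preparations with ones given mildly alkaline buffer after conjugation, treating both tip and slide. I'll use the same construct, matched loading rates and intact single fingerprints only. A higher median and upper percentiles would implicate the closed ring. I'll release that recipe only if it reliably populates the window.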